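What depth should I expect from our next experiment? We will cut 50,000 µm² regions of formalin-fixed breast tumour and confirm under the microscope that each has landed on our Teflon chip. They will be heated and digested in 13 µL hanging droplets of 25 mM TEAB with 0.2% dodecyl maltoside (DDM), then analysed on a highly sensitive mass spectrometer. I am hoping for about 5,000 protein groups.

Lost cuts are the usual anxiety, but your microscope check covers those.

My forecast is less certain because you are pairing a familiar recovery aid with an unusual surface. Such an aid earns its reputation where samples stick, and elsewhere its drawbacks can dominate. A droplet suspended from Teflon probably gives DDM little to rescue, and counts can slide as its concentration climbs towards yours. Why they do is unresolved. Roughly 5,500 groups is feasible at your area under good conditions, but you may fall short and wrongly decide that you need more tissue.

For the best chance, keep the 13 µL of 25 mM TEAB and omit the DDM entirely, since even a small dose can cost identifications. I can't promise how much you will gain, as other labs' findings are mixed. Measure it on at least five matched regions per recipe, searched separately. Include reagent and empty-membrane blanks, which can give several hundred groups themselves, and base your forecast on that pilot.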